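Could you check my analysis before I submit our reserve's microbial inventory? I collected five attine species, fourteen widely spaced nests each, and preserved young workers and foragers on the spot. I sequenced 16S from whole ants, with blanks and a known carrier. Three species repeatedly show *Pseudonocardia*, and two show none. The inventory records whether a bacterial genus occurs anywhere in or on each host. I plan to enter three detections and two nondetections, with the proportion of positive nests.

Your plan is sound. Whole-ant data mislead when they are read as evidence of a cuticular symbiosis, because some attines house very similar *Pseudonocardia* in the gut. The inventory counts either location, so whole workers suit it and dissection is unnecessary. Preserving them on the spot also left no opportunity for colonization in a laboratory.

1. Call each sample against your blanks and the known carrier, accepting clear signals even when they form a small share of the reads.
2. Count each nest once, and report positive nests out of fourteen with a binomial confidence interval.
3. For the two negative species, give the 95% upper limit on prevalence as 1 − 0.05^(1/14), or about 19%. This assumes that the nests are independent and that the assay reliably finds carriers.
4. Confirm that the calls hold with and without rarefaction.

Then submit the three species as "*Pseudonocardia* detected in field-collected whole workers" and the other two as "not detected in whole workers at this reserve".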